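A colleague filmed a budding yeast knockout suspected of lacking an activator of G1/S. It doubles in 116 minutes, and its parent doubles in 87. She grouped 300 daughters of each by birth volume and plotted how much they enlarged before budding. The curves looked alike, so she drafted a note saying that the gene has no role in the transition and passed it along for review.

Rescore these daughters on time spent in G1 before dropping the gene. At these doubling times, slower growth alone leaves the wait nearly unchanged for a given birth size, so the knockout should have shown about a quarter less log volume gain. Equal enlargement suggests a G1 roughly a third longer, which the volume plot conceals.

Make ten equally wide birth-size bins where the strains' central 80% ranges overlap. Average the knockout-minus-parent differences in median minutes. A positive result beyond the scatter of parental replicates would support a role in promoting G1/S.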